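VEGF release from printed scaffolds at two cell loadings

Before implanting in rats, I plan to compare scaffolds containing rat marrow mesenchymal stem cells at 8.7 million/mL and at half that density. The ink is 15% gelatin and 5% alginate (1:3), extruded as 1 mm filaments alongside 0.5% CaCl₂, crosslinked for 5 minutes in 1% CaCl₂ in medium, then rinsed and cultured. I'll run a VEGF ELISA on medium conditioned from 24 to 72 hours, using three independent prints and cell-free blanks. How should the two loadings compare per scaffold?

The scaffolds with 8.7 million cells/mL should release roughly twice as much VEGF as those at half that density, after blank subtraction and assuming equal scaffold and medium volumes.

Output is approximately the number of living cells multiplied by secretion per cell. The calcium bath is the step that might seem to threaten survival, since 1% CaCl₂ is about 70–90 mM, depending on the hydrate, and makes the medium hypertonic. However, five minutes at that concentration is ordinary for alginate encapsulation and is generally well tolerated by these cells, especially when followed by rinsing and a day of recovery. Both loadings also receive the same exposure, so a modest fractional loss would leave their ratio intact.

Secretion per cell should be similar at the two densities. No cell is more than about 0.5 mm from a filament surface, and at these loadings oxygen consumption over that distance is too small to create a strongly hypoxic core that would boost VEGF in the denser prints. The gel will delay or retain some VEGF, but it should hold back a similar fraction in both, and 48 hours allows ample diffusion from filaments this thin.

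Multiply each blank-corrected concentration by the medium volume to obtain VEGF per scaffold. With three prints, expect some scatter around a twofold difference, and similar values for the two groups when expressed per cell loaded.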